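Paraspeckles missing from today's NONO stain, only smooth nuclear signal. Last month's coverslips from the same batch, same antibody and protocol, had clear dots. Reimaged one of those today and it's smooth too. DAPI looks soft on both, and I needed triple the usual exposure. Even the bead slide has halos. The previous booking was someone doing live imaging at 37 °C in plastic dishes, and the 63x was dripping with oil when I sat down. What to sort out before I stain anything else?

Sort out the 63x first. Halos on beads and a previously good coverslip turning smooth point to the optics, and that much blur would easily hide paraspeckles. Check these in order, reimaging the beads after each:

- The correction collar, if there is one, may still be set for 37 °C or a thick dish bottom. Reset it to 0.17 mm and room temperature, then adjust until the beads are sharpest. Check that the heater is off and the lens has cooled.
- The oil may be the 37 °C type or a mixture. Remove it with lens tissue and approved cleaner, clean your slides too, and apply one small drop of the usual oil. Confirm that the lens is actually an oil objective.
- Oil may have seeped inside, or the front lens may have been damaged against a dish. If halos persist, ask the facility manager to inspect it, and don't dismantle it yourself.

The quickest way to isolate the fault is to view the beads with another high-NA objective. Sharp beads implicate the 63x, and you can use the other lens meanwhile. If both are poor, look for a DIC prism left in or altered settings.

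Report the dripping oil now, and keep today's coverslips dark at 4 °C. Once last month's shows dots at the usual exposure, reimage them. They probably won't need restaining.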